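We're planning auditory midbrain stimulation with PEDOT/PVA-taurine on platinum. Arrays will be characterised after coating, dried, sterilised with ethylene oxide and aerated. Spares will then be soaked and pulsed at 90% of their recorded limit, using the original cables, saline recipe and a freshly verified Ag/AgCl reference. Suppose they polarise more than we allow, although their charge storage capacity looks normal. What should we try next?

Best answer: A drifting reference would be most people's first suspect, but yours will just have been verified. Notice instead that your pass mark comes from one stage of manufacture and is applied at another. If the steps between change the material, ordinary parts will appear faulty. A second test can add to the confusion by staying normal, simply because it measures something else.

Here, storage capacity reflects charge exchanged during a slow sweep, whereas stimulation demands it in a fraction of a millisecond. Drying plus ethylene oxide tends to reduce this coating's charge injection limit even while storage capacity initially looks intact. Why is unsettled. Your 90% could thus be above the present limit, and you might scrap a usable batch or, trusting the sweep, overdrive it.

Your next move is to find the limit again. Fully rehydrate the sterilised spares and, at the original phase width, ramp charge-balanced biphasic pulses up from a low current. Stop when the voltage ending the cathodic phase, with the access voltage removed, reaches −0.6 V. Charge per phase over geometric area gives the new limit.

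Average the sites in each array and divide by its earlier average to see your own loss, since there is no established correction factor. Then reset the pre-implant baseline and working currents from the sterilised values, and check polarisation again once the arrays are in tissue.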